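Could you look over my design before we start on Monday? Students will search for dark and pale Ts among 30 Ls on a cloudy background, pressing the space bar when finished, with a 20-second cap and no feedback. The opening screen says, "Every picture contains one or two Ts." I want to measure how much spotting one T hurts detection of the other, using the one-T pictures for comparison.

Run as written, this would probably overstate the cost of spotting a T. Your promise keeps students hunting until their first find, lifting one-T accuracy while barely helping them find both. The higher baseline then looks like a larger deficit.

Before Monday, change the screen to "Pictures can contain zero, one or two Ts." Remove guarantees from the spoken script, let the space bar work before any click, and mix in some all-L pictures. Then try it on a few volunteers. If they miss lone pale Ts only at the 20-second cap, recheck the wording and controls.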